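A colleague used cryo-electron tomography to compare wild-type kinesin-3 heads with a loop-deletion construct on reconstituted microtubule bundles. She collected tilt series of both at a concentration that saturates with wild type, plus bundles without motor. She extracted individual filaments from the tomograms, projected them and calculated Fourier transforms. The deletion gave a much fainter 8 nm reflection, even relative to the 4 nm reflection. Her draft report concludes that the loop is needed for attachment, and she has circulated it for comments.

The conclusion does not yet follow. Whether it comes from a tomogram or a single exposure, the 8 nm reflection requires heads to repeat in register. Deleting a loop could let them sway while leaving every site filled. The 4 nm reflection comes largely from tubulin, so the ratio does nothing to correct for that swaying.

She should return to the volumes and average subtomograms aligned on the microtubule, with no sorting by decoration. The groups need similar protofilament numbers, defocus and orientations to the missing wedge. After averaging lengthwise and scaling to the wall, she should integrate a thick shell outside it, avoiding neighbouring filaments. Subtracting the motor-free value, then dividing by the difference between wild type and motor-free, gives approximate coverage. This measure is unproven and should first be tried on replicate controls.

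A well-filled shell alongside the faint reflection would mean that the loop steadies the bound head. An empty shell would favour her interpretation, though very mobile heads could still be missed. She should back either reading with co-sedimentation under the same buffer and nucleotide conditions, including a motor-only spin.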